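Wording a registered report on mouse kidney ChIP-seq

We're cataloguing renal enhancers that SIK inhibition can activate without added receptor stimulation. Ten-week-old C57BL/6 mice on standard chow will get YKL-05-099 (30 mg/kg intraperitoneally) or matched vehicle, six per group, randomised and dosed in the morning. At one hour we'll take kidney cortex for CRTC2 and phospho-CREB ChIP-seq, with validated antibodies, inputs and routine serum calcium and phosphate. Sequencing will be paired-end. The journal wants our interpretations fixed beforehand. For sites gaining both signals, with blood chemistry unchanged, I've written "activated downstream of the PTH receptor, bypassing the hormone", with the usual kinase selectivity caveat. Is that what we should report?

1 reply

Your sentence makes claims about both the enhancers and the route by which they were activated, and the route is the harder part. Injection stress and time of day can affect CREB signalling, but randomised, vehicle-matched morning dosing handles those. Inhibition of other kinases is possible, and you already acknowledge it. That caveat, though, does not cover the drug acting on its intended target in another organ.

An intraperitoneal dose reaches the parathyroids and bone as well as the kidney, and these mice still make their own PTH. Adding no hormone therefore does not mean that receptor stimulation stayed constant. If the drug increases PTH secretion, directly or indirectly, the kidney could respond within minutes. Normal calcium and phosphate at one hour would not exclude that, because both are buffered and can lag behind the hormone.

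Your chosen signature makes this more pressing. SIK inhibition allows CRTC2 to lose its phosphates and enter the nucleus, but it does not itself phosphorylate CREB. Receptor signalling through cAMP and PKA produces both effects. CRTC2 might stabilise already phosphorylated CREB on DNA, so a double gain is compatible with bypass, yet it is also exactly what a hormone surge would give. Cortex also contains cells responding to vasopressin and catecholamines through the same machinery, so these peaks cannot be assigned specifically to the PTH pathway.

I would register the wording "candidate enhancers gaining CRTC2 and phospho-CREB occupancy after systemic YKL-05-099, without exogenous receptor agonist". I would also add intact PTH to the terminal blood measurements, specifying beforehand that a rise leaves hormone-mediated activation open, while no rise argues against a sustained surge without excluding an earlier pulse or a need for basal signalling. Whether PTH actually rises is uncertain, but I am confident that this design cannot establish bypass. The catalogue remains worth producing under the narrower description, and you won't be locked into a mechanism that the data cannot distinguish.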